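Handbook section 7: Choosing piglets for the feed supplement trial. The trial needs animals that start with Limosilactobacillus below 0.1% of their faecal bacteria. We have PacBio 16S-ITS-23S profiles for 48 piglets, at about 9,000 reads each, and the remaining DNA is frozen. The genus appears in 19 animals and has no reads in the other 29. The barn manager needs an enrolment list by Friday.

1. Retest the 29 extracts before enrolling, using genus-specific and total bacterial qPCR with positives and extraction blanks. Long amplicons can miss a genus at 10% abundance or more, so neither depth nor positive penmates establish eligibility.
2. Enrol piglets whose measured share of 16S copies, or validated detection limit if negative, is below 0.1%. Otherwise, existing carriage could pass for a supplement effect.
3. Mark untested animals "eligibility unknown", because their zeros support no percentage.
4. Check our workflow with a mock community of pig strains, since dropout findings differ between laboratories.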